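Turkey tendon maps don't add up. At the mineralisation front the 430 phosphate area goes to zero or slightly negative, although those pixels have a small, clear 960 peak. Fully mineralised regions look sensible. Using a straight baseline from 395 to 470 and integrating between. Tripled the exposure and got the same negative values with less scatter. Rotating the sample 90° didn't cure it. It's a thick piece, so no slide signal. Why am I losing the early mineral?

Most likely your 395 endpoint is sitting on a collagen matrix shoulder, which peaks near 393 cm⁻¹ and spans roughly 380 to 410. It lifts that end, so the straight line passes above the true background and subtracts too much. Strong mineral swamps that error, but at the front it can cancel the whole 430 band. Getting the same negative values with less scatter fits a systematic bias like this.

The quickest check is to run the identical integration on unmineralised tendon with no 960 peak. A negative area there shows that the method's zero is wrong. Then I'd reprocess the existing maps as follows.

1. Average the unmineralised pixels to make a matrix reference. If the maps have none, collect some further along the tendon with the same orientation, hydration and settings.

2. Scale that reference to each pixel using amide III and subtract it. Try this on an average of the front pixels first, where a small positive band should emerge around 430 to 450.

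3. Integrate the difference, anchoring the baseline on averages in flat regions either side, around 370 to 378 and 495 to 505. Keep any remaining negative values, since clipping them biases the means upwards.

4. Plot the corrected area against the 960 area. It should be roughly linear and pass close to the origin.

Without a matrix reference, use those anchors and fit 375 to 500 with one organic Gaussian held at 388 to 397 and four phosphate ones starting near 420, 430, 450 and 460. Limit their widths so they can't absorb the shoulder, and sum only those four. Some matrix signal will remain beneath them.

If the unmineralised spectrum shows a smooth bow instead of a bump near 393, the cause is more likely curved background from fluorescence or the filter response. In that case, fit roughly 350 to 650 with your matrix reference, a mineral reference and a quadratic background together. Mature tendon with the matrix subtracted makes a suitable mineral reference.

If 430 is still too weak in single pixels, locate the front with 960, keeping the orientation fixed because it is more polarisation sensitive, and quantify 430 in strips averaged parallel to the front.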